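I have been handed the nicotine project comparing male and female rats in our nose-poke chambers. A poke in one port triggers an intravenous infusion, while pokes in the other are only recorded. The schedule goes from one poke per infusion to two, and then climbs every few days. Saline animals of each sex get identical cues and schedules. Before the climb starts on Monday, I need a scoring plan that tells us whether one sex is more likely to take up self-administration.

Rats explore holes readily, so one that pokes both ports could be getting all the nicotine it wants. It may have no reason to choose until infusions become expensive. If I remove such animals now, and one sex is slower to choose, I will inflate the sex difference.

I therefore need to score intake and port preference separately, using rolling three-session means. Exploration also earns infusions, so my intake bar will come from same-sex saline rats on the same days. It is their upper 95% confidence limit, mean + t × SD/√n, with n − 1 degrees of freedom for n controls.

Every rat above that bar with a patent catheter continues on Monday. Those already poking the active port twice as often as the other have acquired. The rest become late acquirers if they reach that ratio over three consecutive escalation sessions, however far their intake falls. Otherwise they join the low-intake rats as non-acquirers.

I will show proportions at each training ratio and with late acquirers added. Support for this rule is thin, so I will also score the saline rats to gauge false positives.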